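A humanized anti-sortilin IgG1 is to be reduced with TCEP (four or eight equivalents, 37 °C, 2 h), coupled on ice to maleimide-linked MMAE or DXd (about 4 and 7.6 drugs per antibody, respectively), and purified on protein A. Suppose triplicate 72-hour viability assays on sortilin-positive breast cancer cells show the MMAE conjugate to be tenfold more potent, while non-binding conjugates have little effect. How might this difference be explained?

TCEP opens the interchain disulfides for maleimide coupling, normally leaving antigen binding intact. Both conjugates should therefore enter through sortilin and release their payloads in lysosomes, and the inactive non-binding controls support targeted delivery. MMAE then disrupts microtubules, often at subnanomolar concentrations. DXd traps topoisomerase I, typically needs higher concentrations, and kills as replication-associated DNA damage accumulates, which a 72-hour assay captures less fully.

The likeliest explanation is that these cells are more sensitive to MMAE over this period, although linker cleavage and payload retention may contribute. Drug loading cannot explain it, because the MMAE conjugate carries fewer drugs: tenfold per antibody is roughly nineteenfold per attached payload.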